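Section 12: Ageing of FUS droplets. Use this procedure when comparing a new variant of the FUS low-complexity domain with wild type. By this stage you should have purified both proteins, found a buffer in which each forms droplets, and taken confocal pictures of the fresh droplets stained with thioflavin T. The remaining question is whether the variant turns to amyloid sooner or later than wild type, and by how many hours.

The timing comes from whole-well fluorescence. Never make droplet brightening a requirement, even alongside other criteria. Fresh droplets already stain, and they can remain round and apparently equally bright while the sample forms fibrils.

1. Prepare both proteins at matched concentrations with 10 µM thioflavin T. Include a dye blank and, if available, a construct that condenses without forming fibrils, to reveal background and drift.
2. Add preformed fibrils to parallel wells. Seeding should bring the rise forward if it reflects fibril growth.
3. Set the reader's gain using preformed fibrils, because a saturated detector gives a false plateau.
4. Seal the plate and start immediately, so that you capture the fresh signal, F0. Read every 15 minutes with 440 nm excitation and 485 nm emission. Hold temperature and agitation constant, as both affect the rate.
5. Subtract the blank. For wells that clearly exceed control drift, compute f(t) = (F(t) − F0)/(Fplateau − F0). Normalising a flat trace only magnifies noise, so enter those as "no conversion detected".
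6. Take the time at f = 0.5 and compare it across independent preparations. This is the main result, and it describes signal rather than the fraction of protein converted. Run longer if there is no plateau, and time each phase separately if there are two.
7. Make negative-stain electron microscopy grids of fresh, aged and dye-free aged samples. Conversion requires a sustained rise together with new, unbranched fibrils. Detergent resistance is unnecessary, since these fibrils may be labile. If fibrils appear without a rise, time them with a series of grids.
8. File the confocal pictures as evidence of condensation and shape. Unchanged brightness has not been widely characterised, so some variants may brighten. Check any image-based timing against step 6 before using it.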